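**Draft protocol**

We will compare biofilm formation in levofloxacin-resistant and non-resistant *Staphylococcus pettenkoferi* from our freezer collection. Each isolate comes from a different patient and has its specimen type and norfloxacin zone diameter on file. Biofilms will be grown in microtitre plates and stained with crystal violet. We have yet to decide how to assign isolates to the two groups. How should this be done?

**Comments**

The tempting shortcut is to sort the filed diameters at the standard 17 mm, which means using a classifier on a population unlike the one that shaped it. Classifiers silently assume familiar dimensions. Software trained to trace vessels in eye and chick membrane photographs can mistake one wide skin vessel for a network, possibly because it expects different widths and textures.

Here the unfamiliar dimension is the species' typical zone, about 36 mm. Resistant isolates could slip into your non-resistant group and blur any real difference in biofilm formation.

Levofloxacin-resistant *S. pettenkoferi* can measure 22–25 mm, probably because even a large loss leaves it above the genus cutoff. Assign the groups as follows.

1. Plot the diameters and locate the main cluster.
2. Measure levofloxacin minimum inhibitory concentrations for passing isolates below that cluster. Roughly 30 mm is a starting trigger, though it is unvalidated.
3. Test isolates below 17 mm too, because norfloxacin resistance can occur alone.
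4. Place isolates with values above 1 mg/L in the resistant group, confirming any that passed the screen by a second method.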